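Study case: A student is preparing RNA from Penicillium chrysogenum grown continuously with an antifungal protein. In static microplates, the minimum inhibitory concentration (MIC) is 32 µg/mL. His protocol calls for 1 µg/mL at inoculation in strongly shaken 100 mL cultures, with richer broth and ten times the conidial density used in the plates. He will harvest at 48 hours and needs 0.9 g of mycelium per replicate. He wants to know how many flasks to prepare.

A hasty flask count would assume that MIC/32 slows growth only modestly, when it might produce no mycelium at all.

Question 1. Why can he not predict the yield from the MIC?

Answer. An antifungal protein present from inoculation can be much more potent in strongly shaken flasks. Roughly a sixtieth of the plate MIC can block growth, and about half that dose can reduce biomass by around 95%. Richer broth and denser conidia offer no assurance. The cause is unknown, and support is limited to one protein and fungus at a few doses, so he must find his own working concentration.

Question 2. How should he determine the dose and flask count?

Answer. He first confirms when exposure should begin, which for continuous treatment is at inoculation. Next, he runs a pilot in the final flasks, with the final volume, shaking, broth, inoculum and harvest time. He includes an untreated control and a twofold series from MIC/16 to about MIC/1,000, which here means 2 down to about 0.03 µg/mL. He extends the series upward or downward until it brackets partial growth. If nothing grows, he lowers the dose, since extra flasks cannot help.

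He then weighs the mycelium and selects a dose that inhibits reproducibly while leaving enough to collect, remembering that one doubling can erase a small harvest. Finally, he divides the required mass by the measured treated yield and rounds up. If a flask gave 0.12 g, then 0.9 divided by 0.12 would be 7.5, so each replicate would need eight flasks. Any overexpressing strain would need its own pilot.

Question 3. What should he check before interpreting the RNA data?

Answer. He should verify that the ratio of treated to control biomass agrees with the pilot. Under severe inhibition, some expression differences may reflect delayed development. His conclusions will also apply only to continuous exposure. For the acute response, he could treat two-day-old mycelium for one to three hours, trying MIC/4 first, but genes can move in opposite directions under the two designs.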